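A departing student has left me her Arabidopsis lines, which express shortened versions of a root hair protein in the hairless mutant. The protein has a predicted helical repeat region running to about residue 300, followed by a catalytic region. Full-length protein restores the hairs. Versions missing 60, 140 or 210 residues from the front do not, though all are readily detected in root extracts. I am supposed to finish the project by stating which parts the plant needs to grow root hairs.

When I sketch the cuts on the predicted fold, all three land among the repeats. A broken stack of repeats could jam the catalytic region or send it to the wrong place, and a blot would not reveal that. These lines may simply repeat one artifact three times. A still shorter protein could work.

What I most need is the catalytic region by itself. I will remove 300, 310 and 320 residues, since the boundary is only predicted, and make a repeats-only construct as its counterpart. Each goes into the mutant, with several independent transformants.

I will measure hair length even where localization looks wrong, scale it from the mutant at 0% to wild type at 100%, and graph it against residues removed. An upturn at the far end, even a modest one, would show that hairs can form without the repeats under our growth conditions. I cannot predict whether I will see one. Continued failure, with normal abundance and evidence of folding, would support a requirement.

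For now, I can write only that these three truncations fail to rescue.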